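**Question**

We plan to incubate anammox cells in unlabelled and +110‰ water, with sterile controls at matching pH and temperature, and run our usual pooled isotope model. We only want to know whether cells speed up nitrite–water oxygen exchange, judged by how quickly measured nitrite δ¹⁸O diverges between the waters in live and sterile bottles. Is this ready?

**Best answer**

Most people would worry about purely chemical exchange, but your matched controls cover that.

Fitting one model across two extreme waters is more interesting, because a model's flaws end up in its adjustable numbers. With fast exchange, fitted oxygen isotope effects can drift with the label, probably by absorbing exchange that the model misses, and pooling conceals this.

That may well happen in your fit. To mislead you, though, those fitted effects would have to enter your conclusion, and yours rests on measured nitrite. Nothing the model does can change how fast the label appears there.

Run the two waters as planned. Plot the difference in nitrite δ¹⁸O between them against time, for live and sterile bottles. If it opens faster with cells, beyond replicate scatter, you have your answer.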